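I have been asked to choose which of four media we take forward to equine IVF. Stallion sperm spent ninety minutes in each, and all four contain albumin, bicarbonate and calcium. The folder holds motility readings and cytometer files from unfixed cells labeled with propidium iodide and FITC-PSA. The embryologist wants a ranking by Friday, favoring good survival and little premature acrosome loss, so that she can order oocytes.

My ranking depends on which sperm were counted. In these media, swimmers stick head to head and get gated out, leaving disproportionately dead singles. Membrane integrity can read 20–30 points low, with total acrosome reaction inflated. A medium that immobilizes sperm could win simply by releasing live cells from clumps.

First I'll calculate percent membrane-intact minus percent motile for each tube. That should be near zero or positive. Deficits well beyond four points will send me to the microscope, and I'll also see whether the gated fraction climbs as motility drops.

Regating cannot resolve cells inside a clump, so affected incubations need repeating. I'll label with fixable viability dye for 30 minutes and fix in 2% paraformaldehyde before dispersing anything, because dispersal damages live membranes. Then I'll wash, treat with 1% Triton X-100 for 10 minutes, wash again, and stain with FITC-PSA in Accumax. After permeabilization, PSA-dim means reacted.

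I'll recommend a medium once integrity squares with motility from a separate aliquot. The oocyte order should wait until then.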